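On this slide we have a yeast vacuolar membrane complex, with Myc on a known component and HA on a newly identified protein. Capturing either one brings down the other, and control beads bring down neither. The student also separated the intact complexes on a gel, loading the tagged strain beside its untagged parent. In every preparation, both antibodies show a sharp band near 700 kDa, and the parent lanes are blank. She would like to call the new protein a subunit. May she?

When would a big HA band mislead us? It would do so if the antibody recognized something the cells make anyway. Then any protein you tagged would seem to sit in a large complex, and you would see that same band in cells with no tag at all. Look at her parent lanes. They are empty, so her band comes from the tagged protein, and we can read it at face value.

There are two other occasions for slowing down. A pull-down may fail in reverse, which happens to true subunits and is no reason to reject one. Or a candidate may be missing from the native band, in which case you reduce the detergent before judging, because it may have been stripped away. She has recovery both ways, and her band is present.

So yes, she should report a subunit, with no need for new tags or a detergent series. As always, a tightly bound client could look similar. Labs differ in what they see with these reagents, so check your own parent strain as she did.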